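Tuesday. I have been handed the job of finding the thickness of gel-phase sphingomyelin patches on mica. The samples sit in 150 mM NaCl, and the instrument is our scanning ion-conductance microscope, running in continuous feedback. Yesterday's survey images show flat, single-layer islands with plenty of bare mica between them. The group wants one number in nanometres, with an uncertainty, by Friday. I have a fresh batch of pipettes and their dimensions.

The usual move would be to scan at both polarities and average, but that leaves a charge error. Pipette standoff d peaks near zero charge and falls for either sign, and reversing the bias roughly mirrors the curve. Strongly charged mica will still look too low, making my nearly neutral islands too tall, possibly by several nanometres.

A step between stacked bilayers would cancel the standoffs, but I have no stacks. Atomic force microscopy (AFM) at about 100 pN is my best alternative. Until I can book it, I will model the correction.

1. I will scan one area at +100 and −100 mV with a 99% setpoint, waiting 2–5 minutes after switching.
2. I will level, align and subtract the images. The histogram peak separation gives Δh = h(−100) − h(+100).
3. That difference measures charge contrast: σ_lipid − σ_mica ≈ 5.8 Δh, in mC/m² with Δh in nm. The factor suits my salt and settings.
4. I will compute d(σ, V) from axisymmetric Poisson–Nernst–Planck approach curves across ±50 mC/m², meshing finer than the Debye length near surfaces. Standoff scales with radius, so I need my own inner radius, outer radius and half-angle. For wall charge I will start with −25 mC/m².
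5. I will record repeated approach curves on bare mica at both biases, in quick succession to limit drift. Matching their standoff difference to the simulation gives σ_mica, and step 3 then gives σ_lipid.
6. I will calculate t = h(V) − d(σ_lipid, V) + d(σ_mica, V) and report both raw heights beside it.

I must not take comfort from the corrected polarities agreeing, since that is largely built in. The model has been checked on few lipids, and only from known thickness to charge. Friday's number will therefore be an estimate, uncertain by roughly a nanometre at best, pending AFM.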